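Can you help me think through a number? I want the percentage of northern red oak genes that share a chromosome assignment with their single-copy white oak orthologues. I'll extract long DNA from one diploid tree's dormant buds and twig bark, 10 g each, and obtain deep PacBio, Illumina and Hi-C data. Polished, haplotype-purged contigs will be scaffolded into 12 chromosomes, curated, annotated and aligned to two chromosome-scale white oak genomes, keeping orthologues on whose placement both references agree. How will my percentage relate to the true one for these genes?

Let's start with what could move this number. A gene only changes our score if it lands on the wrong chromosome, so errors of order or orientation within a chromosome cost us nothing. A join between chromosomes would matter, but with a genome of roughly 750 to 800 Mb, we would need to misplace about 8 Mb of typical gene density to lose one percentage point. A block that large would stand out in the Hi-C map because it would contact its true chromosome much more strongly. With deep long reads and curation, the surviving errors should be small and mostly in gene-poor repeats.

Next we can ask whether we are comparing the right genes. Oaks are highly heterozygous, so retained haplotypes can look like duplicates, and differential loss of paralogues can mimic movement between chromosomes. Purging and the single-copy requirement remove most of those cases, while requiring both white oak references to agree removes most reference-specific misplacements. Microbial DNA from bark should neither scaffold with the oak chromosomes nor pass as oak orthologues.

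So, once we match chromosomes by alignment, your percentage should be close to the true one for the retained genes, probably within roughly a percentage point. Any residual bias is likely to be slightly downward, since errors break a real match more easily than they create one. Given how well oaks conserve their 12 chromosomes, we would expect a value in the mid to high nineties. Report unplaced genes separately so that they do not count as disagreements.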